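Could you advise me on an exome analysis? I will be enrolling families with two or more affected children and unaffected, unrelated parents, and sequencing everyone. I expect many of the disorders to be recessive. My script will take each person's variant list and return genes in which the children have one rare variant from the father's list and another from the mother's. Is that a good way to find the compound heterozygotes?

Choose candidate genes from the affected children alone, and bring in the parents afterward. A pipeline can leave a carried allele off a parent's list, perhaps because it lies beside a run of one base. Your script would then throw away the causal gene without warning, even with both variants correctly called in every child.

For each family, collect all genes in which the affected children share two or more heterozygous variants with allele frequencies below 0.01. Allow splice-region changes, and don't restrict the search to established disease genes. Next, annotate each variant with its parental origin, retaining pairs in which a variant appears on neither parent's list.

For those pairs, one practical step is to open both parents' alignments at the position, where you may see the allele that the list lacks. Establish by Sanger sequencing that the two variants came from different parents, and examine RNA if you suspect altered splicing.

Rewrite the script so that parental calls annotate the children's candidates, and run that version before you class any family as unsolved.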